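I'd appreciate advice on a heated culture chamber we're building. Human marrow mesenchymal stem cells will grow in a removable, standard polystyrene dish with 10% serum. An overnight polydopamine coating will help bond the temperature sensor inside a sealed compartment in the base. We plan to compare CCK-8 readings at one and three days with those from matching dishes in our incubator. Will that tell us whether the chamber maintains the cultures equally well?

The standard approach is to compare viability signals directly, and its weakness is that a different growth surface can change them independently of the chamber. When these stem cells sit on heavy polydopamine alone, attachment is stronger and division slower, so their signal first exceeds that on bare plastic and then slips under it at 24–72 hours. Reports vary across labs, which is why people culturing on it should check early and late signals and cell counts against uncoated wells. For growth, they would default to a thin coat or collagen on top.

Your polydopamine is sealed in with the sensor, where it touches neither cells nor medium. It cannot affect their division or the assay, and both groups grow on the same plastic.

Seed matching dishes from one suspension, at a density that stays below confluence. Use equal medium volumes and reagent incubation times, subtract cell-free blanks, and divide each chamber reading by that day's incubator value. Repeat across independent runs. Leave the sensor coating as designed and use the comparison you planned.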